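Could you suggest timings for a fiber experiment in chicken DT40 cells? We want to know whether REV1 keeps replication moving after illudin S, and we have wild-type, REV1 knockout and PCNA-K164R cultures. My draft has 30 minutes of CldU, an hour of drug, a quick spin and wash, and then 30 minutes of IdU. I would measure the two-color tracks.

Add a wait before IdU. Illudin S needs activation and its effect builds for hours after washout, so your draft could make the knockout look normal. Keep CldU first, treat, wash, and leave the cells about three hours without drug or label before IdU. Accept that the colors will separate. Measure them independently and divide median IdU length by median CldU length, with identically timed vehicle controls. Chicken cells may activate the drug differently, so pilot zero, one and three hours, and take the shortest wait that clearly separates PCNA-K164R from wild type.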